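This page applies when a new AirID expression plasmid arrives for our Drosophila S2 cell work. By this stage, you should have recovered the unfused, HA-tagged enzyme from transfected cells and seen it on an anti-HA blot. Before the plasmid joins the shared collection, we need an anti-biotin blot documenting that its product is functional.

1. Add biotin, ATP and an unbiotinylated, differently sized AviTag protein. A target is essential because active free AirID, unlike BioID and TurboID, shows no detectable self-labelling.
2. Run an enzyme-free reaction to reveal pre-existing signal.
3. Accept enzyme-dependent target labelling as proof of catalysis, even if AirID's position is empty. Note any signal there, since this expectation rests on little evidence and may differ in fly cells.
4. Validate later bait fusions on known partners, because fusions can become labelled without showing that they label anything else.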